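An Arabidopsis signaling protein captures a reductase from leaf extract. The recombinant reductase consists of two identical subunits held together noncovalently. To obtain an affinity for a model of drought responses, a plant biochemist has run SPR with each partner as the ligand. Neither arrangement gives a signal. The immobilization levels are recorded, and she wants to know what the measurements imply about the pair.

Binding requires an exposed site. Free subunits in extract expose their interface, but purified dimers bury it in either arrangement, so flat traces cannot exclude monomer binding.

SPR response tracks mass. Sparsely amine-coupled dimers giving response R, each tethered once, must therefore leave R/2 when separated. Apply 10 mM glycine for 30–60 seconds, lowering the pH from 3 toward 2, until the buffer baseline plateaus there. Then reinject the signaling protein, expecting Rmax = (R/2) × analyte mass / subunit mass. Experimental support is limited, so check any binding against unrelated proteins.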